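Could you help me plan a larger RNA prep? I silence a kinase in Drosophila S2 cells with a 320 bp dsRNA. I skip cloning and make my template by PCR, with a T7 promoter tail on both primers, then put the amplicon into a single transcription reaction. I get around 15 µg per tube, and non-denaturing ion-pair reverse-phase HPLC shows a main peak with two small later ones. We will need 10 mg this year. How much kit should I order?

Change the template before ordering. Your primer tails point two promoters at each other, just as the usual plasmid does, and the polymerases probably obstruct one another. Giving each strand its own outward-running transcription unit could cut your kit use severalfold.

Clone two T7 promoters back to back, about 225 bp apart. Put a target copy downstream of each, both with sense on the top strand, and follow each with three terminators oriented to stop that polymerase. Confirm that both copies survive cloning.

Your later peaks may be multimers, although that identity is inferred. Run-off templates like yours tend to give more of these than terminated templates whose RNA has been trimmed. Therefore, cut the plasmid only in its backbone, incubate 250 fmol per 20 µL at 37°C for two hours, and use DNase and RNase T1 before cleanup.

Multiply A260 by 46.5, the dilution factor and the volume in mL to get micrograms, then correct for the full-length fraction. The gain may vary with your kit, so pilot both templates and order from those yields.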